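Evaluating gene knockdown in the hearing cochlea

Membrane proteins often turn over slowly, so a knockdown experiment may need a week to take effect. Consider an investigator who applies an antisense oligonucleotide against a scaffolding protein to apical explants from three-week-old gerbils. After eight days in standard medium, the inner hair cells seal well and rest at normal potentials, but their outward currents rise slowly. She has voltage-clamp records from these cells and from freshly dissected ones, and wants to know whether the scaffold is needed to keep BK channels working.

These records cannot answer her question, because untreated cells also lose BK current. Post-hearing gerbil inner hair cells remain recordable for at least eight days, but millimolar calcium shuts most transducer channels that would be open at rest. Deprived of this depolarising input, the cells regress. Fast BK current is gone by about day 5, leaving a large, slow delayed rectifier, and the immature inward rectifier returns to around 100 pA by day 8. Resting potential hides the change, because the inward rectifier can stand in for the mature KCNQ4 current.

The experiment should be repeated under conditions that leave some BK current to knock down.

1. Keep explants at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum, and ampicillin.
2. Bring free calcium to an endolymph-like 40 µM with roughly 2.2 mM HEDTA, and confirm the concentration in the complete medium. This is the decisive change, since it increases resting transducer current. Adding 40 mM potassium is less effective.
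3. Include scrambled-oligonucleotide explants of equal culture age, together with acute tissue.
4. Step from −84 mV to about −25 mV and take the current at 0.7–1 ms as BK. The current at 160 ms minus this value is the delayed rectifier.
5. At −124 mV, take the peak minus the steady deactivating inward current as KCNQ4.
6. Hyperpolarise from −64 mV to find the inward rectifier, which activates instead of deactivating. Do not fit leak at very negative voltages, as this removes real current.

Extra BK loss relative to the scrambled control implicates the scaffold, although the effect could be indirect if knockdown impairs transduction. The time course is based on small samples and should be checked in the investigator's own controls. It does not establish what happens in basal cells, outer hair cells or older tissue.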